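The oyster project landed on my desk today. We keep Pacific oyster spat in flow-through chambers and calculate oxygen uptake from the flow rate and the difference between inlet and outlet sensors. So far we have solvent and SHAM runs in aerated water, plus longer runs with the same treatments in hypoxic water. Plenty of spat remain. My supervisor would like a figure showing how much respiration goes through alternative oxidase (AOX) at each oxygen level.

I can only subtract SHAM from solvent if the drug leaves all other oxygen use alone. In intact, unstressed animals, a high dose can instead push uptake up two- or threefold, yet lower it under hypoxia. Cyanide alone can stimulate too. Findings vary between labs, so I'll check the direction of our SHAM responses, although a flat response could hide inhibition balanced by stimulation.

The main thing missing is cyanide. After finding the lowest SHAM dose that maximally suppresses cyanide-resistant uptake, I'll rerun solvent, SHAM, KCN and both at each oxygen level. That needs about ten spat per group, treatment blanks, and matched solvent and pH. Exposure times must also match, since duration is currently tangled with hypoxia.

I'll plot rate(KCN) − rate(both) as apparent AOX capacity, alongside the residual rate with both drugs, and test the drug-by-oxygen interaction, adjusting for mass and date. I must tell my supervisor that actual flux in undrugged spat would take oxygen isotope discrimination.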